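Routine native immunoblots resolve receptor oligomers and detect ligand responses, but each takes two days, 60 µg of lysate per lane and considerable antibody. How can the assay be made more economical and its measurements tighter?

Start by titrating lysate and antibody together, since 60 µg may be above the linear range and loading less could improve both cost and precision. Run 7.5, 15, 30 and 60 µg in duplicate sets, and probe with your usual primary concentration and a third of it. Choose the lowest combination that keeps the weakest relevant oligomer measurable and the strongest unsaturated. Hold the detergent-to-protein ratio constant during extraction, because it can shift the oligomer distribution.

Use 15-well gels, trim the membranes and incubate in 2 to 3 ml in a sealed pouch. Primary stored cold with 0.02% azide can often be reused, though fresh dilutions are better for final measurements. Rapid semi-dry transfer and a two-hour primary incubation can bring the assay down to a day, provided a comparison with your current method shows that the largest species still transfers.

For tighter numbers, express each oligomer as a fraction of total receptor signal in its lane, which cancels most loading error. If you haven't already, run knockout or knockdown lysate on the native gel once, and count only bands that disappear with the receptor. At heavy loads, a strong top band can be background even when the antibody is clean on SDS-PAGE, and including it inflates oligomer estimates and shrinks ligand effects. Keep vehicle and ligand samples on the same gel, include a single-use aliquot of a pooled reference, and fix the stimulation time and background subtraction. Spend the savings on independent biological replicates.

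For large dose series, a plate-based BRET or TR-FRET assay may repay the setup, with native blots reserved for confirming key conditions.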